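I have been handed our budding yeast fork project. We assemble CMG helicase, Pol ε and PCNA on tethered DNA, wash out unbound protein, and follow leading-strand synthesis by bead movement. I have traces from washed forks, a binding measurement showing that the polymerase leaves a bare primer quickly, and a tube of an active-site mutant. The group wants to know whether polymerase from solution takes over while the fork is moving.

My first thought is to add the mutant and expect shorter runs. But the bare-primer lifetime leaves out CMG, which holds Pol ε at the fork. The mutant also keeps its binding surfaces, so it might steady the helicase without evicting anything. Runs could even get longer.

I'll work from L ≈ v/(k₀(c) + k_ex·c), where L is run length, v is speed, c is mutant concentration, k₀ is the spontaneous stopping rate and k_ex is the displacement constant. A falling k₀ could hide displacement.

What I need most is therefore a matched active-enzyme condition beside the mutant and buffer conditions. The mutant must lack exonuclease activity too. Shorter runs with mutant than with active enzyme would suggest exchange, while equal gains would suggest stabilization.

I'll score uninterrupted runs apart from total length, because filling a site that was already vacated cannot shorten a run relative to washed forks. I'll also test whether the mutant extends unwinding by CMG alone. I don't know that yeast forks are stabilized this way, and that control should help me find out.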